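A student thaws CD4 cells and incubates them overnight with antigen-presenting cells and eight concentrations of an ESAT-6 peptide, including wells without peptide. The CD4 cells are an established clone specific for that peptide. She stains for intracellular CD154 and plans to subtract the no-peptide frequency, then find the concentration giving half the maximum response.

Overnight CD154 background can be high in thawed blood cells, leaving misleading positives after subtraction.

1. When does that matter? It matters when CD154 alone decides who is sensitised. Evidence is sparse and mixed across laboratories, so check such calls against interferon-gamma release assays.

2. Does it apply here? No. Her clone's specificity is already known, and she is classifying no donors.

3. How should she proceed? She should subtract as planned, fit a sigmoid curve against log concentration, and read off the half-maximal dose.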